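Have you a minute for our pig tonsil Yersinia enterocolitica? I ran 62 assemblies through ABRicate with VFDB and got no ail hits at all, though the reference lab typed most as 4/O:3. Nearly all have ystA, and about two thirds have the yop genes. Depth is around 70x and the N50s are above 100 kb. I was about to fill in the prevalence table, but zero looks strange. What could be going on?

I'd suspect the screen first. ABRicate with VFDB can miss Y. enterocolitica ail while finding other virulence genes, probably because its reference is another species' version, too divergent to pass the cutoff. The gene is chromosomal and expected in 4/O:3 with ystA, so plasmid loss explains only the missing yop genes.

1. Check that your VFDB sequences file contains ail and which species supplied it, and search the raw output for alternative names. Add the Y. enterocolitica version if missing.
2. Run a published 4/O:3 genome, such as Y11, through the same command. If that fails too, your negatives are uninformative. A Y. pseudotuberculosis control can pass regardless.
3. Annotate your assemblies with Bakta and extract ail, or search with Y. enterocolitica Ail protein using tblastn, unfiltered, which also reveals split genes. Align candidates to Y11 Ail to exclude relatives such as OmpX.

If only the control is positive, map reads to ail and run PCR on a few isolates. Leave ail as pending in the table meanwhile.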